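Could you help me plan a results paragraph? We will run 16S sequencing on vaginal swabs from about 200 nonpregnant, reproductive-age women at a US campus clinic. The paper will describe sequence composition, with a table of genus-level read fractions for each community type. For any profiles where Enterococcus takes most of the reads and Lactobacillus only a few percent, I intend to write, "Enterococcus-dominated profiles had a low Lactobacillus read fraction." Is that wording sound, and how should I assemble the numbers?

Your wording is sound. These communities do cause trouble when someone moves between sequencing and microscopy. Samples dominated by Enterococcus, or by Staphylococcus, often receive Nugent scores of 0–3, even though a smear lacking lactobacilli should earn at least four points. An author who assigned them intermediate scores from the reads would often be too high, and one who inferred Lactobacillus dominance from their low scores would contradict their profiles.

Your sentence makes neither inference. It takes a quantity measured by sequencing and reports it as a sequencing result, so you can prepare the summary in the ordinary way.

1. Apply your usual read filtering and negative-control checks, and set a minimum depth for including a sample.

2. Assign taxonomy using the same reference database and settings throughout.

3. For each sample, divide the Lactobacillus reads by the total retained bacterial reads. Do the same for Enterococcus and the other genera in your table.

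4. Group the profiles into community types, and state how you defined dominance. If you mean more than half of the reads, say so in the methods.

5. For each type, report the number of samples and the number of women contributing them, along with the median and range of each read fraction. If the Enterococcus group is tiny, list its individual values.

6. Label the table columns and figure axes as fractions of 16S reads, matching the language of your sentence.

You do not need paired slides to support any of this. Whatever score a microscopist might give one of these samples, the share of its reads assigned to Lactobacillus would stay the same. Keep the sentence as drafted, and put the group's median and range in parentheses after it.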